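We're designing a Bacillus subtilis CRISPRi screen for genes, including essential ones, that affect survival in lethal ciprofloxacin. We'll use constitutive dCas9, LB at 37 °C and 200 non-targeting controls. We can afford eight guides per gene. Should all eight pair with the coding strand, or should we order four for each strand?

Best answer: The first option assumes that a poor inhibitor is a useless one. Yet residual activity can be plenty when the response is sensitive. Cells with crippled calcium channels can still fire calcium spikes, probably because a tiny inflow suffices.

Template-strand guides similarly retain slight repression, enough to matter for ribosomal genes. All eight strong guides against such a gene could vanish before treatment, leaving you nothing to score.

Order four per strand, and analyze the template-strand set separately as partial loss-of-function alleles wherever strong guides drop out. In Staphylococcus aureus, weak ribosomal guides shift toward antibiotic tolerance as a class. For Bacillus that is a working prediction, so compare the class with your non-targeting controls and check any enrichment by colony counts.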